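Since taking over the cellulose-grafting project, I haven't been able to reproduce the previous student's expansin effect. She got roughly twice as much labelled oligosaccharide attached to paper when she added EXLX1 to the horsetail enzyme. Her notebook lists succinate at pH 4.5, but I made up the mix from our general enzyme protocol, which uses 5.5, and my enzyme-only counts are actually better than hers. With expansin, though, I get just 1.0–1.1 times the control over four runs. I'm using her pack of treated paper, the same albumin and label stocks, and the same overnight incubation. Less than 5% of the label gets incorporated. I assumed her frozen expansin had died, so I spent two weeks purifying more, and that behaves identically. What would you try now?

Go back to pH 4.5. The horsetail enzyme works best near 5.5, which fits your higher control counts, but EXLX1 barely stimulates it there, so good expansin can look dead. Stimulation is strong at 4.5 and moderate around 6 to 6.8. The reason for the dip is unknown, so choose the pH by the contrast with and without expansin. Two preparations behaving identically also makes dead protein unlikely, and with under 5% incorporation, you aren't running out of label.

To confirm it, run pH 4.5 and 5.5 side by side, with and without expansin, using four replicates and subtracting no-enzyme blanks. Copy her succinate concentration and counter-ion, since ionic strength affects EXLX1 binding, and check the pH of the complete mix, as phosphate in the expansin stock can raise it. Give the controls the same volume of expansin storage buffer. Compare absolute counts as well as ratios, because her doubling may only have brought activity up to what you already get.

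Keep albumin in every tube, since it seems to stop the enzyme sticking to the paper, and without it any added protein might mimic expansin. If the effect returns at 4.5, it should rise with expansin dose and survive extra albumin. A similar boost from extra albumin alone or an inactive EXLX1 mutant would suggest that expansin protects the enzyme or blocks its adsorption, rather than loosening cellulose.

If it doesn't return, your enzyme may be saturating the accessible sites overnight, so try a fivefold dilution and samples at two and six hours. After that, check both expansin batches in a wet filter paper weakening assay, and ask her about order of addition, preincubation and washing. I wouldn't purify any more yet.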